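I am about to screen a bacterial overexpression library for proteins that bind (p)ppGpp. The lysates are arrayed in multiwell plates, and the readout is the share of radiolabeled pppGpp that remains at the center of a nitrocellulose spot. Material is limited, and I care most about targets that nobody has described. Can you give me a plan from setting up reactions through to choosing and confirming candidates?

Plan on two full passes, one without competitor and one with 100 µM unlabeled GTP. Reserve lysate for both before considering repeats.

It is tempting to save GTP for characterizing hits. However, GTP-binding proteins in lysates also take up pppGpp and can make plates variable enough that a selective binder scores as negative and is never revisited. GTP should quiet those proteins. Because it also masks authentic targets that bind both nucleotides, each pass can find things the other misses.

1. Test both conditions on empty vector, a GTPase and a known selective binder. Proceed if GTP reduces the background and GTPase signal while the selective binder stays resolved. If it does not, try a range of concentrations.
2. For every well and condition, mix 10 µL lysate and 10 µL of approximately 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, including GTP where required.
3. Leave the reactions at room temperature for 10 minutes, spot around 2 µL and image the dried membranes.
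4. Obtain fraction bound from (inner signal − inner area × outer-ring signal per area)/total signal.
5. Compute Z = (fraction bound − plate mean)/plate standard deviation. Give each plate in each condition its own statistics, with added controls removed.
6. Carry forward every well above 2.5 in at least one condition. Do not require agreement.
7. Treat hits retained or gained with GTP as potentially selective, and those lost as likely to bind GTP too. Read the raw fractions alongside Z, which can climb merely because the spread shrinks.
8. Purify candidates and run binding curves and unlabeled competition.

Only one well-validated protein supports the added discovery, and 100 µM is not a proven optimum. You can judge the return by how many GTP-only hits you confirm. Expect less help if your background is already low, and test millimolar GTP before claiming selectivity under cellular conditions.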